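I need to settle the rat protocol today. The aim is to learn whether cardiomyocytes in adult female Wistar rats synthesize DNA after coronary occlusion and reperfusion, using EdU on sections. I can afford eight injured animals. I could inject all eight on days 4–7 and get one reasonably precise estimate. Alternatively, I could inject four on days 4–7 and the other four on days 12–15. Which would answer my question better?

A blank from the first design would tell me little, because EdU cannot mark synthesis that begins long after dosing. In young adult male FVB/NJ mice with permanent ligation, labeling tops out around days 12–15, at just 0.5% or so of border zone and 2% of infarct zone cardiomyocyte nuclei. Week one gives roughly a tenth of that or less. My rats may run on another schedule, so this is a risk I need to check.

I'll give both groups the same rat-appropriate daily dose and harvest on days 9 and 17, respectively. I'll verify cardiomyocyte identity with a rat Tnnt2 intronic probe and count each zone on coded slides.

Much stronger late labeling would send me to the later window. Equal or stronger early labeling, with more than a few positives per heart, would suggest different timing. If interstitial cells are blank too, I'll check delivery and staining. If they alone label in both groups, the response is absent, too rare or at another time, and I can try staggered four-day windows.

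I'm splitting the animals.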